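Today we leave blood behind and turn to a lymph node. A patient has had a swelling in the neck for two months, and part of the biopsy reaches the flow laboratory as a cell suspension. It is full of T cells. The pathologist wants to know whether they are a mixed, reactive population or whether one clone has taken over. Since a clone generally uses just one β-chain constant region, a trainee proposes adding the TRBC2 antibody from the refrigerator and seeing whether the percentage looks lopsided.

Think about what a negative cell would mean in that tube. It might bear TRBC1. It might have lost its receptor. Or it might bear TRBC2 and have stained too faintly to count. These antibodies are not interchangeable: with indirect detection, SAM.2 can sometimes miss around a third of what JX1.1 finds. A faint clone straddling your threshold could pass for a mixture.

So your most important decision is to stain both chains together and prove that the stain works.

First, combine anti-TRBC2 with directly conjugated JOVI.1 for TRBC1, plus CD3, TCRγδ and a viability dye. Make sure nothing in the mixture dims JOVI.1, and that any secondary sees only its own primary.

Second, gate live, single lymphocytes that are CD3-positive and TCRγδ-negative.

Third, try the panel on several healthy donors. Laboratories disagree about how well these reagents perform, so your own controls must decide. You want two distinct clouds, with one or two percent double positives and no more than about three percent double negatives. The TRBC2-positive and TRBC1-negative percentages should land within a few points of each other. If TRBC1 looks crisp but double negatives pile up, suspect your TRBC2 reagent and try another.

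Could you just discard those double negatives? Imagine sixty TRBC2 cells and forty TRBC1 cells. Miss twenty of the sixty, and the single positives give you forty out of eighty. You report fifty percent when the truth is sixty.

Fourth, run the node with the validated panel, and report each quadrant as a percentage of all αβ T cells. The pathologist reads that alongside morphology and other markers, including any abnormal population lacking surface CD3.

Finally, why not call everything TRBC1-negative TRBC2? That fallback belongs to healthy, resting cells with two clean peaks. A tumor may display neither chain, and TRBC1 alone can produce misleading dim subsets even in patients who have no T cell cancer.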